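Anyone collecting cattle blood might assume that a refrigerated tube will keep until evening. But its neutrophils, white cells that attack microbes, begin programmed death within hours despite the cold, and respond more weakly when tested. Chilling leaves a sample's own machinery of change in place, and its effects can be mistaken for properties of the animal.

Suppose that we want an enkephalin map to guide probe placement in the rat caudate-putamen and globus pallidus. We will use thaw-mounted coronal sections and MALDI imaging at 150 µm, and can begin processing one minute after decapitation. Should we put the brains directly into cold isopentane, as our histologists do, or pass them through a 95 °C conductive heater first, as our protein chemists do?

The first route trusts cold to restrain machinery that remains functional. Whenever that machinery gets time to run, less of the original material reaches the detector. In blood it is the death program, while in brain it is peptidases, working until the tissue freezes and probably again on the slide. The loss happens to distort this particular map badly: enkephalins remain visible in the globus pallidus but almost disappear from the caudate-putamen. We would reject good probe sites.

Blood can simply be processed within three hours, but for labile neuropeptides even freezing at one minute is insufficient. Take the second route, which inactivates the peptidases for good. Load the whole fresh brain, evacuate the holder for thermal contact, and start the structure-preserving program within the minute. It causes slight drying and flattening, neither of which compromises a 150 µm map. Let the cycle finish, then freeze and store at −80 °C.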